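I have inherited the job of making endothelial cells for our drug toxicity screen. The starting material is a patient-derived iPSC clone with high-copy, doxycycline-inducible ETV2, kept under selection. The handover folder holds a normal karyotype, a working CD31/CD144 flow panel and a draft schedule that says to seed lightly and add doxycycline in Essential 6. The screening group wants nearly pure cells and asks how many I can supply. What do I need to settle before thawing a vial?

The double-positive percentage after ETV2 induction depends heavily on the medium in which the doxycycline is given. The same clone can look excellent or poor. I can hope for upwards of nine tenths in plain DMEM/F12, somewhat less in mTeSR, and perhaps only a third in LaSR.

That makes Essential 6 the first thing to change. It looks harmless because it lacks pluripotency growth factors, but it contains insulin, and insulin alone can pull purity down. ITS, N-2, standard B-27 and Advanced DMEM/F12 are suspect for the same reason. Insulin cannot be the entire explanation, since mTeSR has it too.

Light seeding also has to go. My cultures will shrink without supplements, so why leave empty space? I will plate single cells on Matrigel in mTeSR with ROCK inhibitor, trying 100,000, 200,000 and 300,000 cells/cm². The next day, when they are almost confluent, I will change to plain DMEM/F12 plus 1 µg/mL doxycycline for three days. I must resist enriching the medium when I see floaters.

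On day 3, I will look for even cobblestones, run the flow panel and calculate endothelial cells per input cell to choose a density. If colony-like clumps remain, I will recheck the bottle and my seeding before suspecting silencing.

Then I can rebuild numbers. The cells go onto collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, as insulin is fine by then. I will pencil in roughly four cells per starting cell by day 5. Before delivery, I need to see acetylated LDL uptake, cords and an ICAM1 response to TNF-α.

I should promise nothing yet. The evidence is narrow and labs disagree, so I will run Essential 6 alongside at matching densities and see what this clone does.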